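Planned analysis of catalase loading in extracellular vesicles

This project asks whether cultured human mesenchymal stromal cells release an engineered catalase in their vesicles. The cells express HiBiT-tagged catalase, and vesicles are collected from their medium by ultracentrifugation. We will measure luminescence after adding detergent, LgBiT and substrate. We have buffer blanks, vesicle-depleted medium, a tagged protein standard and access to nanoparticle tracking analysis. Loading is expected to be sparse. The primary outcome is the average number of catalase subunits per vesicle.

1. Produce matched vesicles from cells expressing catalase without the tag. We will make three independent preparations alongside the tagged ones and concentrate them identically. Untagged MMLV/VSV-G particles can generate lytic HiBiT signal that particle-free blanks miss. The mechanism is unproven, and whether these vesicles behave similarly is unknown, so we will measure it. With sparse loading, such background could be the whole reading.

2. Count every preparation by nanoparticle tracking, using the same settings. This gives a measure of input that does not depend on the tag.

3. Read tagged and untagged vesicles undiluted, at 1:10 and at 1:100, on a single plate with buffer and standards.

4. Subtract buffer throughout and retain readings in the linear range. Calculate S = T − U × (Pt/Pu), in which S is the specific signal, T and U are the tagged and untagged readings, and Pt and Pu are the respective vesicle numbers per well.

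5. Scale the untagged preparations to the tagged input and calculate their standard deviation. Catalase counts as detected only when S exceeds three times that value. Anything less will be reported as undetected above vesicle background. Close replicates and proportional dilution will not override this rule, because background can show both.

6. For samples that pass, convert S to moles with the standard curve, multiply by Avogadro's number, and divide by the vesicles in the well. If tagged vesicles read around a hundred times higher than untagged ones, the correction will be only about 1%.

7. Verify weak positives with an immunoblot that distinguishes engineered from native catalase. Before describing the enzyme as enclosed, perform protease protection with and without detergent on both vesicle types, since background from internal proteins could resemble protected cargo.

8. Establish the untagged baseline afresh for any later uptake assay in live LgBiT-expressing cells, because background can differ between formats.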